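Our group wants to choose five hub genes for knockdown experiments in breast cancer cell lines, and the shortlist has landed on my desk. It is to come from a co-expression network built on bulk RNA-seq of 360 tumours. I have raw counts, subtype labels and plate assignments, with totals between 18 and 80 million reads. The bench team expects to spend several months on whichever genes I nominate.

A quick network built from scaled counts could nominate hubs whose connections mostly reflect sequencing depth. A gene with slope b against the log scaling factor keeps slope b−1 after scaling. Genes with matching leftover trends can form a false module, while opposing trends can hide real edges. This can survive a clean PCA, so the gene-level check comes first.

1. I will compute log library size, L, from filtered raw counts and find each normalized gene's Spearman correlation with it. Without dependence, about 95% should fall within ±2/√360, roughly ±0.11. I will inspect both tails and keep ordinary scaling if dependence is negligible.
2. For candidate edges, I will plot both genes against L and compare rAB with (rAB − rAL·rBL)/√[(1−rAL²)(1−rBL²)].
3. If correction is needed, I will use RUV-III. In every subtype and plate combination with at least 12 samples, I will separately average the three largest and three smallest libraries, giving a set of two pseudo-samples. I can build similar sets across plates if plate differences are unwanted.
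4. I will select negative controls that reflect technical variation but little biology, beginning with housekeeping genes.
5. Using log raw counts, I will subtract each set's mean from its pseudo-samples. The top k right singular vectors of this pseudo-sample-by-gene matrix become the rows of α.
6. With Y as the sample-by-gene log counts, Yc its centred control columns and αc the control columns of α, I will estimate W = Yc·αcᵀ(αc·αcᵀ)⁻¹. The corrected matrix is Y − Wα.
7. I will choose the smallest k that clears the dependence while retaining subtypes and known co-expression, then build the network and rank genes by connectivity.

If I cannot form groups, per-gene regression on L is reasonable, and RUV-III has not been shown to beat it. Either can erase biology confounded with depth. Before handing over five names, I will examine cell composition separately and confirm their main edges on an independent platform.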